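Reaction conditions act on whatever is susceptible, regardless of our intentions. Crystallographers use a kinase to phosphorylate a peptide tethered to a binding protein. It probably modifies the tether too, which can then sit in the binding groove and be mistaken for the peptide.

Radiochemists heat amino acid esters under basic conditions to attach fluorine-18, and the base can also scramble their handedness. Bulky protecting groups help, probably by shielding the vulnerable position. In both cases an overlooked site reacts.

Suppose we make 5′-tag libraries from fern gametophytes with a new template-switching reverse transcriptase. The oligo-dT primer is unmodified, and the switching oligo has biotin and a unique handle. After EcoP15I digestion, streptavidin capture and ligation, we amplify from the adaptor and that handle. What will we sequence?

Again we have an active reagent and more than one place for it to act, so we should anticipate extra products. The enzyme is meant to switch at the RNA's end, but the primer, like that tether, may offer another site. I would suspect primer-containing byproducts, leaving fewer reads for fern transcripts.

With the established protocol, 5′ biotin-TEG on the oligo-dT primer as well as the switching oligo suppresses them. It may shield the end, as a bulky protecting group would, though that is untested. So modify both. Captured poly(A) ends lack the handle and should stay unamplified. Because our enzyme is new, run both primer versions on one RNA sample and compare primer-containing reads before filtering.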